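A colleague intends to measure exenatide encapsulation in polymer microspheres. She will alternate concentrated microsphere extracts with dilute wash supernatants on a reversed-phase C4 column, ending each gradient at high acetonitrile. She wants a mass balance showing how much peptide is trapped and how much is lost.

The plan needs blanks after the extracts and top standard. Another acidic peptide is reported to carry over on C18 despite 98% acetonitrile, so her strong finish is no guarantee. Exenatide on C4 may behave differently, but any residue would exaggerate the wash losses.

If the blanks show peptide, 75 µg/mL protamine is worth testing. She should spike all standards, extracts and separated supernatants only if it helps, with clear mixtures, resolved peaks and good recovery. Otherwise, she should try needle washes and get a clean blank before each supernatant.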